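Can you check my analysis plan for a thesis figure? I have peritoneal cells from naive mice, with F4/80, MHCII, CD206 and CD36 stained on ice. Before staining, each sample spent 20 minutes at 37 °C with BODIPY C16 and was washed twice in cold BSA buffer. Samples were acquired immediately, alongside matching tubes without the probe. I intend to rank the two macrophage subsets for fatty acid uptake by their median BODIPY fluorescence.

Subtract each subset's no-probe median from its BODIPY median, then compare the corrected values within each mouse. That gives you the ranking, just as you intended.

Rankings can come out backwards when cold surface CD36 stands in for uptake, since MHCII-high cells look dim on ice but gain surface receptor on warming. Your readout is the fatty acid probe that the cells accumulated at 37 °C, so any effect of warming is already included.

Use compensated data and consistent gates for live singlets, F4/80-high residents and MHCII+CD206+ cells. Make sure the rarer gate holds enough events for a stable median. Keep the backgrounds separate, because the populations can differ in autofluorescence.

Plot two points per animal and join them with a line. Report the mean paired difference with a confidence interval, using a paired t test if the differences are roughly normal. The mouse is your unit of replication. Label the axis as background-subtracted BODIPY C16 fluorescence, and describe the brighter subset as having greater uptake per cell.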